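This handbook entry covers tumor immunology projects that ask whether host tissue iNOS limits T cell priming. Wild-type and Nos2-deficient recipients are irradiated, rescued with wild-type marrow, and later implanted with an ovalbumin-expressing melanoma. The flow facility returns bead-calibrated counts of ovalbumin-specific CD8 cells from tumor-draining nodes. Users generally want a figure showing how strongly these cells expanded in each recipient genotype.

Confirm node enlargement in every recipient type before plotting expansion. Irradiated Nos2-deficient hosts may stop trapping lymphocytes, unlike intact knockouts, so losing a brake can look like losing a stimulus. Support for this is limited and comes from infection, so test it in your tumor model.

1. Keep tumor-free animals of each chimera type, because each needs its own baseline.
2. Include both genotypes unirradiated, with and without tumors, because transplantation can change responses even when nodes enlarge.
3. Collect matching nodes at a piloted early time, since departing effectors erase differences.
4. Divide tumor-bearing by tumor-free geometric mean cellularity within each group. Repeat for bystander lymphocytes, which reflect recruitment with little division. Values near one, when controls rise, indicate failed trapping.
5. Estimate the group-by-tumor interaction on log counts, with confidence intervals, to compare enlargement directly.
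6. Report expansion only when trapping is comparable, and show the intact mice alongside. Otherwise, mark the host contribution as undetermined, because converting to percentages cannot correct unequal priming.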